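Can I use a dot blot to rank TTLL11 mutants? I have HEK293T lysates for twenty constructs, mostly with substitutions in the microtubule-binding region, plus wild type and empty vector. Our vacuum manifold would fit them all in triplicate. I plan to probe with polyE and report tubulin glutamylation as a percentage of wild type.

You need a gel for this. In HEK293T, polyE also detects an unidentified TTLL11 substrate that binding-defective mutants still modify. A dot pools it with tubulin, inflating their apparent activity even after blank subtraction.

Resolve α- and β-tubulin, identify each with its own antibody, and exclude the band between them. At similar enzyme expression, take β polyE over total tubulin, subtract the empty-vector ratio, and scale to similarly corrected wild type. The extra band has only been described qualitatively, so run binding-defective I594W to see how much it matters in your lysates.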